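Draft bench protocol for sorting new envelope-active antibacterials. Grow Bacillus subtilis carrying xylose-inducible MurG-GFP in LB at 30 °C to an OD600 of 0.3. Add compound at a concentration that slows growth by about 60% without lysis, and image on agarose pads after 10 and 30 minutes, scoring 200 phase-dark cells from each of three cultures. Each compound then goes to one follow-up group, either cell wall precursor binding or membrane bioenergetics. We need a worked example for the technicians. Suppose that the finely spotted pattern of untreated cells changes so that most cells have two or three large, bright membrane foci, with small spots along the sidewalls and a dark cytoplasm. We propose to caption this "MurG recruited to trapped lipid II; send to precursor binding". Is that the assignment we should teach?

We can first ask whether the foci are an artefact. Overexpressed GFP fusions can aggregate, but untreated cells carry the same construct and are finely spotted. Dying cells redistribute proteins, but we are scoring phase-dark cells at a nonlytic dose. With most cells affected across three cultures, we can accept a real response, and the dark cytoplasm suggests that MurG remains on the membrane.

Does that response identify lipid II? The caption treats MurG as a marker for the precursor, which is tempting because in unperturbed cells it sits where wall synthesis occurs. However, MurG makes lipid II on the inner face of the membrane, whereas most precursor binders trap it on the outer face after flipping. Direct recruitment is therefore not a given. MurG is also a peripheral membrane protein that favours fluid lipid regions, so its position reports synthesis only while the membrane is normally organized, and our compounds may disturb exactly that.

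In B. subtilis, loss of membrane potential disrupts MreB organization and can gather fluid lipids into a few large patches. MurG could follow those patches and give this picture without any precursor binding. The remaining sidewall spots do not exclude that, since partial redistribution would leave some. Nor does the absence of lysis, because depolarized cells can stay phase-dark, and both mechanisms can act within ten minutes. We would risk teaching technicians to send bioenergetic compounds to the wrong group.

I am confident that we should not teach this assignment, though the image does not prove depolarization either. We should caption it "MurG redistributed into membrane foci; mechanism unassigned; measure membrane potential", and run DiSC3(5) at the same dose and times, with gramicidin and cell-free compound controls. Prompt depolarization then sends a compound provisionally to bioenergetics, while preserved potential sends it to precursor binding as a hypothesis to test.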